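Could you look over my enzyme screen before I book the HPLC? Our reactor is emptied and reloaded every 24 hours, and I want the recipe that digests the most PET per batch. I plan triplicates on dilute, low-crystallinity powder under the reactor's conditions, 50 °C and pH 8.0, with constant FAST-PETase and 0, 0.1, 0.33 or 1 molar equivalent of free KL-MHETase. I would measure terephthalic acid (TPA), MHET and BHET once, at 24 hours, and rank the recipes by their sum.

Run it as written. A single reading causes trouble when it comes earlier than the real harvest. With these enzymes, KL-MHETase depresses conversion over the first day despite giving cleaner TPA, and an intermediate dose gets ahead by the end of the second. A one-day screen would therefore misdirect a two-day process. Your reactor stops at 24 hours, however, so a later recovery could never benefit you. Results are not uniform between labs, but your zero-dose arm already provides the check you need, at exactly the right time.

Start all twelve reactions from the same powder and enzyme stocks, and quench them together at 24 hours. Quantify the three products against standards, correcting for dilution. To express each result as conversion, multiply their combined moles by 192.2 g/mol and divide by the grams of PET loaded. Note the proportion that is TPA beside it.

Then average the triplicates and put the recipe with the highest conversion into the reactor, including the one with no KL-MHETase if it comes first.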